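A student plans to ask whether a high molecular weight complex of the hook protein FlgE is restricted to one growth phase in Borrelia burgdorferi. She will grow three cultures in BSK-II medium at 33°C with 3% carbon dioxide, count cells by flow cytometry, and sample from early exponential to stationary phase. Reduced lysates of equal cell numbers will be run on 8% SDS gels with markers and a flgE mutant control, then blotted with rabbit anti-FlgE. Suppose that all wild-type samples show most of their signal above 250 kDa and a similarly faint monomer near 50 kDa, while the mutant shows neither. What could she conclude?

The most useful comparison here is within each lane, between the large species and the monomer. Both are absent from the mutant, so both depend on FlgE, and antibody binding to other Borrelia proteins or to serum proteins carried over from BSK-II is an unlikely explanation. If the complex belonged to one growth phase, samples from other phases should show mainly monomer, and none does.

Equal cell counts need not mean equal protein, since cell size and clumping change as cultures age. However, a loading error scales both bands together and cancels in their ratio. Transfer efficiency doesn't cancel in that way, because very large proteins usually leave the gel less readily than a 50 kDa protein. That bias should be similar across time points and would tend to understate the complex. It limits exact percentages but cannot plausibly account for a dominant upper band in every sample.

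I also considered whether the early exponential cells might simply carry stable complex inherited from a stationary inoculum. That could contribute to the first sample, but each doubling halves the inherited share, leaving about a tenth after three or four doublings. If newly made hooks stayed unlinked during growth, monomer would dominate by mid to late exponential phase. It stays similarly faint throughout, so carry-over does not explain the pattern.

She can conclude that the high molecular weight complex is not restricted to one growth phase. It is the predominant detected form of FlgE from early exponential to stationary phase under these culture conditions, with no evident build-up of monomer at any stage. Its survival in SDS and reducing agent is consistent with non-disulfide covalent cross-linking as a routine part of hook maturation, although the blot alone does not identify the bond or show that FlgE is the only component.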